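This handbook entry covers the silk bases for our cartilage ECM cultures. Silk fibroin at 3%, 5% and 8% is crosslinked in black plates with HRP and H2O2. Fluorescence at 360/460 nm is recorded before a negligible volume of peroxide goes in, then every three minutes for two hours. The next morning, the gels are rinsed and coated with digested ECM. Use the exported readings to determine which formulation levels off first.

A change in fluorescence tracks di-tyrosine formation as long as the background beneath it stays steady. That condition can fail when ECM shares a well with HRP and peroxide, because its background falls for about ten minutes. Such runs need ECM-only wells zeroed at their minimum. Here the ECM arrives the day after the last reading, so ordinary baseline subtraction is appropriate.

1. Take each well's pre-peroxide reading as F(0), because the addition causes no meaningful dilution.
2. Calculate S(t) = F(t) − F(0) for every well. This removes the starting fluorescence, which differs with silk concentration.
3. Average the replicates and plot their spread, so that you can judge differences between formulations against pipetting variation.
4. Compare the times at which the curves reach the same fraction of their own plateaus, such as 90%. Using a fraction keeps a brighter formulation from being mistaken for a faster one.
5. Check that each formulation has set before coating it, because fluorescence alone does not establish that a stable gel has formed.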